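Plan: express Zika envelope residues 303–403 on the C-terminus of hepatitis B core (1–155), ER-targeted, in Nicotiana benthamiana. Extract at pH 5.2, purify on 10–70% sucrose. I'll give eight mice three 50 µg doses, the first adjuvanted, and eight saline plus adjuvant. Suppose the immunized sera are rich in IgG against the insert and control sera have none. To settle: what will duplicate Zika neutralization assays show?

The obvious reading is that the immunized sera will neutralize Zika. Residues 303–403 span envelope domain III, whose lateral ridge is exposed on the virion and is a target of potent neutralizing antibodies. Repeated display on core particles should make it strongly immunogenic.

What could undo this is misfolding, since IgG against a denatured insert could bind well in an ELISA yet miss the virus. For that to abolish neutralization, most copies would have to lose their native shape. However, domain III is a compact, independently folding unit, and ER targeting favors formation of its single disulfide. The fusion also leaves one end free. Extraction at pH 5.2 should do little harm, because mild acid rearranges the full envelope protein while leaving this domain's fold intact.

The obvious reading holds. Both duplicates should show neutralization by immunized sera that declines with dilution, while saline-plus-adjuvant sera leave infection near the virus-only level. Titers will vary among the eight mice and will probably be well below their ELISA binding titers.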